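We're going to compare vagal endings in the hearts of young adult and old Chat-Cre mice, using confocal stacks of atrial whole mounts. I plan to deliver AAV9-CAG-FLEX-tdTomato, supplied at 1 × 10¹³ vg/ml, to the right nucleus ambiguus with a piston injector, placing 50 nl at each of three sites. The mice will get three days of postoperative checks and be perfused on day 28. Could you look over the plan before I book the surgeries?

Extend your checks to day 28. Bench experience shows that AAV in the mouse ventrolateral medulla can cause sudden toxicity two to three weeks after injection, for unknown reasons. A mouse could pass all three postoperative checks and still never reach your microscope.

Also dilute the stock tenfold, to 1 × 10¹² vg/ml, which makes your total dose 1.5 × 10⁸ vg. Although dilution is not proven safer, this vector still labels axons in immunostained cardiac ganglia at that concentration. Stain your whole mounts for tdTomato and the neuronal marker PGP9.5.

Before committing the aged cohort, inject a few Cre-positive mice with the diluted lot. Record weight, breathing and activity daily for four weeks, with humane endpoints agreed beforehand, then stain both medulla and atria. Late decline or neuron loss calls for a lower dose, another lot or another promoter. If healthy mice show no label, examine targeting and staining before adding virus. Once the pilot mice are healthy and labeled, book both age groups at that dose.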